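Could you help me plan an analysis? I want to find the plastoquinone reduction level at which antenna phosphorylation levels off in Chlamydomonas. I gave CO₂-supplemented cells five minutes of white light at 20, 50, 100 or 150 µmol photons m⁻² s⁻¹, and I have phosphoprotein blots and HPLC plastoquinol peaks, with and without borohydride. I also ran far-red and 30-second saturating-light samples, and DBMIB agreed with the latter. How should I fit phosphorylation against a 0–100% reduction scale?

Fit against the reduced fraction of total plastoquinone (PQ), because your saturating-light sample is not a ceiling. A brief pulse reduces roughly half of total PQ, while five minutes of moderate light can reduce about two-thirds. A bounded axis would pile distinct samples up at 100% and distort the plateau you want to locate.

The likely cause is exchange with stored PQ, although this has not been observed directly. DBMIB agreement supports only saturation of the rapidly accessible pool.

1. Confirm that sampling preserved the redox state. Use 10–15 million cells per glass-fiber filter, illuminate them there, and grind in dry-ice-cold ethyl acetate under the treatment light.
2. Split each extract and reduce one aliquot with 5 mM NaBH₄. Calculate F, the untreated plastoquinol signal divided by the treated signal.
3. Obtain F_red for this strain and growth condition from 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checked with 5 µM DBMIB added one minute earlier.
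4. Obtain F_ox from ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹, checked with 20 µM DCMU. Two-hour dark incubations provide a further check, with aerated cells falling near F_ox and anoxic cells near F_red.
5. Fit phosphorylation against F, keeping all exposures at five minutes. Mark both references on the axis, and state the spectrum, intensity and duration.
6. Give 100 × (F − F_ox)/(F_red − F_ox) as a secondary index, retaining every value above 100%. Propagate the reference errors, since the denominator is only around 0.3.
7. If samples overshoot, run a time course and measure total PQ per cell to test for recruitment or synthesis. Do not validate with fluorescence qL, which can stay near 1 despite strong reduction.

State the onset of any plateau in terms of total PQ. Exchange could affect even index values below 100%, so they are not literal thylakoid percentages.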